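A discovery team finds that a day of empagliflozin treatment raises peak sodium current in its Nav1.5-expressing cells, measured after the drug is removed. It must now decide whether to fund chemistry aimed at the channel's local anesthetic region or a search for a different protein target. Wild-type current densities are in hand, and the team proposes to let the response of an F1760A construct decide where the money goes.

The decision rule follows from what generates the signal. Peak current density is J = n × p × i, where n is surface channel number per unit capacitance, p is peak open probability and i is unitary current. Define R = J(drug)/J(vehicle). If washout is complete and treatment leaves p and i unchanged, R reduces to n(drug)/n(vehicle).

A binding mutation should therefore bring R to one if it removes a contact needed to accumulate surface channels. Nothing requires that contact to be the one governing acute block. During trafficking, the channel may adopt a conformation in which Y1767 faces the fenestration between domains I and IV. With mexiletine, enhancement persists in F1760A and disappears in Y1767A. Y1767A also eliminates the empagliflozin response, while the effect of F1760A on it is uncertain. A lingering increase in F1760A could thus send the budget after another target for no good reason.

1. Base the decision on Y1767A and wild type, with F1760A as an optional third construct.
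2. Obtain both terms of R from each transfection by dividing it between drug and vehicle for 24 hours. Account for serum using free concentration = total concentration × unbound fraction.
3. Wash out the drug. Hold near −140 mV, confirm full availability for every construct, and use about 15 mM external sodium to maintain the clamp.
4. Since log R is a difference of logs, compare ratios through the construct-by-treatment interaction on log J, with cells nested in transfections. Plan numbers from pilot variance, allowing for an increase of only a few tens of percent.
5. Examine n independently through membrane staining and sensitivity to brefeldin A.

If wild-type R exceeds one and Y1767A reduces it to about one, favor the channel-directed program. If both respond equally, broaden the search to other residues and targets. If wild type fails to respond, the experiment decides nothing. Commit funds in stages, because the residue evidence is thin and altered folding or gating could mimic lost binding. Additional concentrations and a direct binding assay would strengthen the case.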